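Offering beads to a white blood cell by micropipette is meant to show which coatings make it engulf them. Antibody and complement both work readily, although in free suspension many complement-coated beads stay outside. Possibly the pipette's firm contact pushes cells along. Favourable conditions can let a weak candidate tie with a strong one.

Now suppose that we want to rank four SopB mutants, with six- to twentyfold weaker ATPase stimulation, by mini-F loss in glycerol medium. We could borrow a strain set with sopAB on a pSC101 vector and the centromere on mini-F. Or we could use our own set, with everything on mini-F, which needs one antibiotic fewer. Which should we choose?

Ask whether either test is so easy that weakened candidates pass. Our alleles are the coatings, and the single plasmid turns out to be our pipette: mutants stay within about sixfold of wild type, and we'd underrate their defects. Separate supply gives roughly 240- to 1,000-fold effects. The analogy couldn't tell you that, and the mechanism is unsettled.

So borrow the two-plasmid set for ranking. Make sure its mini-F has no partition or killing genes, adjust expression until wild type fully stabilizes it, and measure loss with selection only for pSC101. Report your own set alongside, to show what the natural arrangement tolerates.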